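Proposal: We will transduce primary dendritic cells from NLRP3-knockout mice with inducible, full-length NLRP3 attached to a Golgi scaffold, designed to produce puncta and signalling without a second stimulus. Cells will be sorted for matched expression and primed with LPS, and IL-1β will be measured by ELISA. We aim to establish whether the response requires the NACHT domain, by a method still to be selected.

Review: The choice of method should allow for a scaffold having replaced the natural activating signal. Close confinement can shift a protein away from its self-inhibited form, weakening compounds that act by reinforcing that form. If the applicants default to MCC950, the Golgi scaffold may oppose its closure of NACHT, and they could underestimate that domain's contribution.

In immortalized macrophages, clustered Golgi NLRP3 is only mildly inhibited by MCC950, even with its binding site intact and drug present from the outset. Loosening is the probable explanation, though it is inferred. Other NLRP3 inhibitors remain effective, so resistance does not demonstrate a bypass. Whether dendritic cells behave alike needs testing.

I recommend titrating MCC950 (0.1–10 µM) alongside RRx-001 (0.1–0.5 µM) and CY-09 (1.5–6 µM), beginning 30 minutes before priming and induction. Include R258W as a drug-sensitive control, and accept only doses that spare a trimerized pyrin domain. Any claim of NACHT dependence should rest on suppression by the other inhibitors and on loss of signalling in a Walker A version of the fusion.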